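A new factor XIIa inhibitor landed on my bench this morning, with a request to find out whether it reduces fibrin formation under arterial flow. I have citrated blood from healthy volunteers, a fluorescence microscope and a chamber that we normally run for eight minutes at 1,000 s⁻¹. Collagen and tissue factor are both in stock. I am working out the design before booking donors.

The surface is my biggest decision. I am tempted to leave out tissue factor (TF), since it ought to bypass XIIa. But collagen alone will barely clot in the time available, and fibrin on immobilised TF can remain partly XIIa-dependent. Omitting TF could make a good inhibitor look feeble, so collagen/TF will be my main readout.

I will lay down paired 2 µL spots of fibrillar collagen I at 50 µg/mL, wait an hour and rinse. The downstream spot gets about 500 pM TF, and then I will block.

The evidence is thin and other groups' findings vary, so I need a pilot with vehicle and corn trypsin inhibitor (CTI). More TF brings fibrin forward, and I will titrate until vehicle fibrin builds mostly between minutes four and eight. If CTI changes nothing, I must revisit TF before blaming the compound.

Each donor needs five conditions: vehicle, my compound, CTI at 40 µg/mL from collection, inactivated factor VIIa at 1 µM, and both reference blockers together. Just ahead of the chamber, I will mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.

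During perfusion, I will capture platelets and fibrin every two minutes and note when fibrin first appears. My threshold must exclude platelet-bound fibrinogen. Onset varies by about a tenth within a donor, so tiny shifts will not persuade me.

Before trusting the runs, I want TF to speed fibrin up, inactivated VIIa to suppress it, and the combined blockers to beat either one.

Then I will take Δ = vehicle coverage − inhibited coverage per donor and surface, followed by Δ(with TF) − Δ(without TF). I will show baselines and skip percentages near background. A bigger drop with TF would fit on-target action, though I could not extend it to venous shear, soluble or denser TF, or static plasma.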